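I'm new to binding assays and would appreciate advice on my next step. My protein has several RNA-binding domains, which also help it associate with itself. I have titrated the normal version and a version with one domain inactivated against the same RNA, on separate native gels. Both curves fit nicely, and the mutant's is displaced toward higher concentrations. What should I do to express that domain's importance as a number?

A shifted band shows that RNA is bound without revealing how many proteins hold it. Your mutant could bind more weakly and still form a larger assembly, so good fits are insufficient.

Repeat the titrations together and see whether the mutant complex lags. Most importantly, follow each complex by gel filtration at protein concentrations below, near and above its midpoint. If mass keeps increasing, suspect multimerization, and resolve unclear compositions by light scattering. With equal stoichiometries, your number is RT ln[Kd(mutant)/Kd(wild type)]. With unequal ones, give only apparent affinities and accompanying sizes.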